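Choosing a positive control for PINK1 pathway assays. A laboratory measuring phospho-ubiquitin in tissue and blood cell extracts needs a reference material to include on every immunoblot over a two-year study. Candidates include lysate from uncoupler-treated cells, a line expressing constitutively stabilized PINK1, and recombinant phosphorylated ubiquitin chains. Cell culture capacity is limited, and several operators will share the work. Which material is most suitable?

Recombinant Ser65-phosphorylated ubiquitin chains are the most suitable reference. One lot can cover the whole study, requires no cell culture, and gives every operator the same defined amount of antigen.

Obtain enough for all planned blots plus about 50% spare. A defined species such as tetra-ubiquitin gives a discrete band that is easier to quantify than a smear. Titrate it first, trying roughly 1 to 50 ng per lane, then choose a high and a low loading within the linear range that bracket typical samples. Prepare single-use aliquots in sample buffer in low-binding tubes and store them at −80 °C, ideally split between two freezers. Standardise the heating step, since boiling can make ubiquitin chains aggregate or smear.

On each blot, normalise samples to total protein and express them relative to the high standard, using the low one to monitor sensitivity. Chart the results by date and operator to reveal drift. Reserve a single antibody lot if possible, and run old and new lots of any reagent side by side before switching. During validation, include unphosphorylated chains to confirm antibody specificity.

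Recombinant chains control for transfer and detection, but cannot reveal losses during extraction. Samples therefore need rapid, consistent processing with phosphatase inhibitors and a deubiquitinase inhibitor, such as 10 to 20 mM fresh N-ethylmaleimide. Spike chains into each sample type at lysis once to check recovery.

Lysate from uncoupler-treated cells is the best alternative if the chains are too expensive or a sample-like smear is important. Make one pooled batch, for example from Parkin-expressing cells given 10 µM CCCP for three hours, and aliquot it, because separate preparations vary considerably. Even a small batch, with an untreated partner, is useful for initial validation.

A stabilised PINK1 line would add culture work without removing batch variation. PINK1 stabilised by an outer membrane anchor can also give no detectable phospho-ubiquitin, probably because it bypasses activation at the TOM import complex. This may vary between systems, so check any such line against uncoupler-treated cells expressing wild-type PINK1 before relying on it.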